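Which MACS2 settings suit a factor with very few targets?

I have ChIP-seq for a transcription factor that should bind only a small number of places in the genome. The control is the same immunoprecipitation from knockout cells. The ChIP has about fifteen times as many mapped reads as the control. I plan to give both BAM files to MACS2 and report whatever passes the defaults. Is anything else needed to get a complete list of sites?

Data like yours arise when the ChIP is sequenced heavily to find every site while the control gets an ordinary run. MACS2 then scales the larger library down, but that is not equivalent to sampling fewer reads. At your imbalance, the full library can yield only about half the peaks that a random subset would. The cause is unsettled. Duplicate removal may cap narrow peaks while background keeps growing.

The most important change is to call peaks on several subsets near the control's depth.

1. Estimate the fragment length, L, by strand cross-correlation.
2. Before removing duplicates, draw about five subsets at 1 to 1.5 times the control's depth. The fraction is target reads divided by total reads. A tenth suits you: `samtools view -b -s 1.1 chip.bam > sub1.bam`. Change the seed by using 2.1, 3.1 and so on.
3. Call each against the knockout at q = 0.05. Call the full library as a diagnostic, and if it gives fewer peaks, don't base your confident set on it.
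4. Call the subsets again with `-p 0.001 --scale-to large --nomodel --extsize L`. Most of these candidates will be noise.
5. Run irreproducible discovery rate (IDR) analysis on every pair of relaxed lists, keeping peaks that consistently pass 0.01.
6. Compare these with the default subset calls. Agreement suggests that strict thresholds aren't hiding sites. Otherwise, try other depths and look for a stable list.
7. Browse both tracks around related genes, and report any weak additions separately.

Subsets inherit their library's artifacts, so confirm the sites with a biological replicate or ChIP-qPCR against the knockout. Support for this approach is limited to one factor and an early MACS2 version, which is why step 3 measures the loss in your own data. Simply scaling the control up to the full library is an untested alternative.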